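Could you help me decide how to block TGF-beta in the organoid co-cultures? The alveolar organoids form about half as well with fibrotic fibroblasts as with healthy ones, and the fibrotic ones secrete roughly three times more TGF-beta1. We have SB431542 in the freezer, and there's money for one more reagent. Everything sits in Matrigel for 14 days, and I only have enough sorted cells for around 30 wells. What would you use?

I'd buy the pan-TGF-beta neutralising antibody 1D11, azide-free, and run it alongside your SB431542. SB431542 penetrates Matrigel easily but also blocks activin and nodal signalling, so rescue with both makes a much better case for TGF-beta.

1. Test healthy and fibrotic fibroblasts with control, 10 µM SB431542 or 20 µg/mL 1D11, giving six groups of five wells. Match DMSO throughout, and borrow azide-free mouse IgG1 for the control and SB431542 wells if you can.
2. Add treatments to both gel and medium at plating, and refresh every two days. At 0.5 mL per feed you'll need about 700 µg of antibody, so order 1 mg.
3. Use growth factor reduced Matrigel, and leave out any SB431542 or A83-01 already in your medium recipe.
4. Count and size organoids blind on day 14. Blockade often helps healthy cultures too, so look for the gap between healthy and fibrotic to narrow.

Before committing sorted cells, check that both treatments suppress phospho-SMAD2 in spare fibroblasts given TGF-beta1.

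Choose a TGF-beta1-specific antibody instead if your claim must name that isoform. Neither approach tells you which cell is responding, so if you get rescue, follow up by pretreating only the fibroblasts with SB431542 and washing it out before plating. Rescue then would point to the fibroblasts' own signalling.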